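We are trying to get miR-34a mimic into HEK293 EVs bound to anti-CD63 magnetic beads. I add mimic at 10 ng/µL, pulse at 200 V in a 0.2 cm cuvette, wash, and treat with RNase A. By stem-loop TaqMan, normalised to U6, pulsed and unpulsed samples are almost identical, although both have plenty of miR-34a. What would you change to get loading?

You may already have loading, hidden beneath mimic adsorbed to the beads. That material partly resists RNase, and more aggressive cleanup achieves little, so the essential change is to prevent it from binding.

1. Suspend the washed EV-beads in half your final volume of electroporation buffer. Incubate with 25 µg/mL poly(A) for 5 minutes at room temperature.
2. Without removing the carrier, add the remaining buffer and your usual mimic.
3. Run 0, 200 and 600 V, giving 0, 1 and 3 kV/cm. The highest is likely to load best. Keep pulses brief and check for arcing with plain buffer.
4. Transfer immediately to 5 mM EDTA and chill on ice for 45 minutes.
5. Wash once with 200 µg/mL RNase A in Tris-EDTA, then rotate in a fresh portion for 20 minutes at room temperature.

Compare U6-normalised signals among identically blocked and stored tubes. These settings have not been widely validated, so include an unblocked, unpulsed tube to confirm that blocking cuts background. Use detergent plus nuclease to distinguish encapsulation from aggregation.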